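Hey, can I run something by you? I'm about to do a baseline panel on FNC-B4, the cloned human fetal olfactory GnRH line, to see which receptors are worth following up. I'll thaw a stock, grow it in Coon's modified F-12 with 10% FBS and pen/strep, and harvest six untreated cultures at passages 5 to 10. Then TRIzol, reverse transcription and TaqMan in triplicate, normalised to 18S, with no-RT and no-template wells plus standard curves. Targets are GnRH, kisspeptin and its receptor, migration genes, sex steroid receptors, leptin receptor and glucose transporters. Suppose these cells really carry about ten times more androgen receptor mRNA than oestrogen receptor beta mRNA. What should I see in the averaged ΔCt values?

Your TaqMan signal comes from probe cleavage as a specific template amplifies, so each twofold difference in starting template shifts Ct by about one cycle. Both receptors share the same 18S value within a sample, which means it cancels when you compare them.

The first thing I'd consider is whether the scarcer transcript, oestrogen receptor beta, is being measured reliably. Genomic DNA or contamination could supply a signal and narrow the gap, but your no-RT and no-template wells cover that. If the transcript were absent, you would see no amplification or sporadic late signals resembling those controls. Consistent triplicates within the standard curve and roughly five cycles ahead of any background would leave little room for this error.

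The two assays could also differ in efficiency or signal per copy. That might move the gap by roughly a cycle, but is unlikely to erase a tenfold difference with sound assays. Your curves will check efficiency, and standards of known copy number would allow a more exact comparison between genes.

Drift between passages 5 and 10 is possible too, but this is a cloned line over a short span in constant conditions. It would take a several-fold change in one receptor relative to the other across much of the series to obscure your result. Modest extra scatter is much likelier, and you can see any trend by plotting the six cultures against passage.

You should see the averaged androgen receptor ΔCt about 3.3 cycles lower than that of oestrogen receptor beta, taking ΔCt as target minus 18S, with roughly 2.5 to 4 being unsurprising. Both values will be large and positive because 18S is so abundant. For illustration, 17 for androgen receptor would go with about 20.3 for oestrogen receptor beta. Your plan should show that difference as it stands.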